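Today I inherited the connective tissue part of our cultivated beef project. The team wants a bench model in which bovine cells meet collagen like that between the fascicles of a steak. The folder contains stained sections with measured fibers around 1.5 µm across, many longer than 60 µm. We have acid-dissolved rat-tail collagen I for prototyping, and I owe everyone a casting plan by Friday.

My first thought is to gel at 4 °C, but I shouldn't expect chilling to deliver perimysium-sized bundles. Heavy crowding with polyethylene glycol (PEG) at 37 °C is the better route, and polymer size is my main decision. With fractional volume occupancy fixed at 100%, 8 kDa gives long, thick bundles. Ordering something bigger would shorten and thin them, possibly because a more viscous solution impedes assembly. Plain collagen would be finer still.

Assuming a 2.5 nm hydrodynamic radius, I need about 200 mg/mL in the gel. That radius is uncertain, so I'll try a lower and a higher dose too. For the middle dose, I'll blend equal volumes of 400 mg/mL PEG in PBS and 2.25 mg/mL collagen at pH 7.5. After an hour in the incubator, the gels get two PBS rinses.

The recipe has a narrow evidence base, so I'll run identical ridge detection on gel reflectance images and the beef sections. I also need stiffness readings, because bundling can stiffen gels severalfold and the cells might respond to that.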